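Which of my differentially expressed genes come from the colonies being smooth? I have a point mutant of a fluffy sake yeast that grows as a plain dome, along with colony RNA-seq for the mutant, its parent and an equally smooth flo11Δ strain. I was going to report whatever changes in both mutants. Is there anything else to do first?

Yeast can lose colony structure with hardly any expression change, whereas deleting FLO11 shifts many genes, including its own activators. Aneuploids or mutants that repress FLO11 can therefore resemble flo11Δ for reasons unrelated to shape.

Add cis3Δ, made in your parent, and sequence the four strains together. Check that it is smooth and still expresses FLO11 at most of the parental level, since the evidence comes from one background. Treat changes of similar magnitude in all three mutants as possible smoothness effects. Your present overlap shows only that deleting FLO11 reproduces those changes.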